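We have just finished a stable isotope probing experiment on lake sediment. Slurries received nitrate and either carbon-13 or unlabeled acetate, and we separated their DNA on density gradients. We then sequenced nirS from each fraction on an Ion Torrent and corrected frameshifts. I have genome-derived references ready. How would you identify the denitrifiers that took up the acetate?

Your only clue to identity is nirS, a gene that unrelated hosts have exchanged. Density gradients don't change that: similar references with conflicting lineages can leave labeled OTUs stuck at Bacteria. Sort the reference copies into supported protein tree clades, then begin every rank with its clade name, from `CladeX_Bacteria` to `CladeX_Genus`, so votes can converge. Cluster with OptiClust at 97%, because greedy methods may fuse labeled and unlabeled populations. Classify, and report enriched OTUs by clade and deepest supported taxon. The gain here is uncertain, so check their tree positions.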